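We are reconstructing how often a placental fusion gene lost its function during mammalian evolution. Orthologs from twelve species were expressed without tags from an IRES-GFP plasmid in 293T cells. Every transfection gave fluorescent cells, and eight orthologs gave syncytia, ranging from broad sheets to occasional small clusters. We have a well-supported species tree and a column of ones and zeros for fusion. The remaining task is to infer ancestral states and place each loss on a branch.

Retest the four zeros as untagged coding sequences, each alone on its transcript, before fitting anything to the tree. The reason follows from how a zero arises.

Suppose, as a simple model, that syncytia appear when a × E exceeds T, where a is activity per molecule, E is the amount at the surface, and T is the cell line's threshold. If a downstream cassette scales expression by a factor c below one, the condition becomes a × c × E > T. Strong proteins still pass. Those with a × E between T and T/c become zeros despite being functional. GFP starts translation separately, so its glow cannot exclude this. The tree would then display weakened proteins as evolutionary losses.

Reduced expression is only a possible explanation, and nobody knows how widespread the effect is. Test it by comparing both formats at matched times, with empty vector, a known fusogen, and staining for nuclei and F-actin. Recode every reproducible rescue as one. Label the remainder as having no detectable fusion, and treat inferred losses as provisional until expression and surface delivery are examined.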